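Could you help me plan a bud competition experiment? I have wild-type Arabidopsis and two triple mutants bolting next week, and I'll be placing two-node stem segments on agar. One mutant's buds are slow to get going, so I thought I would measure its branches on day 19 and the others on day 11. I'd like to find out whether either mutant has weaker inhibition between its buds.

Those durations are reasonable, but measure both buds every day. A dominant branch can stop elongating, after which the inhibited bud catches up, and at harvest that looks just like weak inhibition. Day 19 also need not be equivalent to day 11, since starting time and growth duration can change independently.

1. Set up one-node segments of each genotype alongside. They will reveal whether late starts or early stops happen without a competitor.
2. Count a bud as active once it exceeds about 2.5 mm/day, checking that this separates slow from rapid growth in your curves. Report the percentage of segments with an active bud.
3. Make the decisive plot: top length against bottom length for each segment, with successive days joined. A diagonal route indicates simultaneous growth, and a route along one axis indicates dominance. An axis route that veers sharply toward the diagonal indicates sequential growth, consistent with strong inhibition and later release.
4. Compare how often each route occurs in each genotype. Check on length-versus-time curves whether the second bud waited until the first slowed.
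5. For active segments, calculate the relative growth index, RGI = longer bud length / combined length. Equal buds give 0.5 and complete dominance gives 1. Where there is no handover, final values are useful as they stand.
6. Where growth is sequential, plot RGI by day and look for a peak followed by a decline. You can also compare values from before the leader stopped, although that is not a validated correction.
7. Report the longest bud's days to activation and maximum growth rate separately. A late start alone does not establish strong competition.

Do this for the faster mutant too. Handovers occur in both fast and slow lines that combine constitutive strigolactone signaling with other genetic changes, and their frequency elsewhere is unknown. Conclude that inhibition is weaker only if the two buds really grow at the same time.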